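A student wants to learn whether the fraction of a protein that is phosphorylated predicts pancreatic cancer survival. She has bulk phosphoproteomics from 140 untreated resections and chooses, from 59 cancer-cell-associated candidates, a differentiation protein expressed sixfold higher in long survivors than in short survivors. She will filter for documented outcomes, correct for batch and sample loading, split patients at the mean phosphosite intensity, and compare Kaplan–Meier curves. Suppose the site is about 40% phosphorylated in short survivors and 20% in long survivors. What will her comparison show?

Follow the protein from the tumour to her spreadsheet. For every 100 copies in a short survivor, 40 are phosphorylated. A long survivor has 600 copies, of which 120 are phosphorylated. Digestion turns these into modified and unmodified peptides, and enrichment keeps the modified ones while the rest wash away, taking her denominator with them. The instrument therefore sees 120 against 40. Batch and loading corrections adjust whole samples, so they leave this protein's abundance difference intact.

Abundance needs to differ by more than twofold to reverse the comparison, and here it differs sixfold. Phosphate loss before freezing or dilution by stroma could add scatter, but would need a systematic threefold bias to erase the gap, and nothing suggests that.

Her high-intensity group will therefore be enriched for long survivors and should show the better Kaplan–Meier curve. Reading that as evidence that greater fractional phosphorylation is favourable would get the direction backwards. Have her divide site intensity by matched total protein abundance, measured from unenriched material, and model survival using that ratio with abundance as a covariate. The ratio should be about twice as high in short survivors. Without the protein measurement, she cannot answer her question about the fraction.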